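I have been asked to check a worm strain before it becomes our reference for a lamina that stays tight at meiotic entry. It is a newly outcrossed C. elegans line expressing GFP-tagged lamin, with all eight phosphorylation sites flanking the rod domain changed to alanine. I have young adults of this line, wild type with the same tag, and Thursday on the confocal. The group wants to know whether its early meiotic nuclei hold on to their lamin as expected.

The standard test is detergent extraction, and its weakness is that a partial mutant can pass for wild type. When only some sites are lost, or a kinase is only partly disabled, the remaining phosphorylation may let lamin wash out even though it no longer shifts properly from the rim to the interior. For such a strain, I would need rim-to-interior ratios from unextracted gonads as a main readout.

This line lacks all eight sites, however. None of them remains to support extraction, and detergent resistance is the very property I am being asked to confirm. Ordinary extraction will do the job.

1. I will dissect age-matched adults of both strains in one session, leaving some gonads from each untreated to confirm that the tag is visible throughout.
2. I will treat the others with 0.5% Triton X-100 in PBS for five minutes.
3. I will fix in 2% formaldehyde for ten minutes, wash, and image within a day at matched settings.
4. In each gonad, I will locate the distal mitotic nuclei and the crescent-shaped transition-zone nuclei, then measure their background-subtracted rim intensities.
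5. I will calculate retention as 100 × mean meiotic rim intensity/mean mitotic rim intensity within that gonad.
6. I will compare retention between strains, counting each gonad once and using the spread in a pilot batch to decide how many I need.

Wild type should lose signal at meiotic entry and become resistant again by mid-pachytene. If it keeps its signal everywhere, I will suspect the detergent step and repeat the preparation before interpreting anything. If wild type behaves properly and the eight-site line retains its early meiotic lamin, I will approve the strain. The strain record will say "detergent resistant," since I will not have measured stiffness.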